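How much does a negative result exclude? Yeast geneticists score DNA repair by whether a rebuilt nutritional gene lets colonies grow on selective plates. Some mutant colonies hold the correct product yet fail to grow, for unknown reasons, and are wrongly assigned to another repair pathway.

Microbiologists detect wall-cutting enzymes as clear bands in gels filled with bacterial walls. A weak enzyme may leave no band, probably because a heavily crosslinked wall stays in place despite a few cuts, and so it goes unlisted. Both assays admit only those positives that pass a second hurdle.

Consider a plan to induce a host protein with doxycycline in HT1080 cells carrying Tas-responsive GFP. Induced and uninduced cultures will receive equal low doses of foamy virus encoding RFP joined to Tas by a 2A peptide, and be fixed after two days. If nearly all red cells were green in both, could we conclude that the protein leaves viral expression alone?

The second hurdle here is making Tas, and both colours lie beyond it. An inactive infection is as invisible as the enzyme without a band. Any infection that the protein silences drops out of numerator and denominator together, so a strong inhibitor could be declared inert.

High overlap with a linked marker therefore cannot exclude inhibition. A constitutive RSV-driven marker shows that only about 10% of marked cells activate the indicator by two days, even without an inhibitor. With the linked marker, compare red titers, where inhibition will appear. Then repeat with the constitutive marker, where an inhibitor of the internal promoter should lower the green share. Size each condition separately: at 1% red, 400 double positives take 400,000 cells for a 10% share and four million for a 1% share.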